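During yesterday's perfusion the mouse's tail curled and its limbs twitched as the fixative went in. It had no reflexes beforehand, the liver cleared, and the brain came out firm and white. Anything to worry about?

No, that sounds like a good perfusion. Tail curling and limb twitching are normal fixation tremors, caused by aldehyde acting directly on nerves and muscle. With reflexes absent beforehand, they don't indicate pain or awareness. The cleared liver and firm, white brain show that the blood washed out and the fixative got where it should, so postfix as usual and do the next one the same way.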